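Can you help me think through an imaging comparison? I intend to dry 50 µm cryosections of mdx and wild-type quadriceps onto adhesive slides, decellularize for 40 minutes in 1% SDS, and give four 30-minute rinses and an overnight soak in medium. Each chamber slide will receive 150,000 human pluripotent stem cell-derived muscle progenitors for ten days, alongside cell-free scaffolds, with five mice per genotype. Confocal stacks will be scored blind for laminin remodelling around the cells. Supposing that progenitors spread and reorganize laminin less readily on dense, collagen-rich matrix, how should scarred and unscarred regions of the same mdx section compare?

The comparison depends on scars remaining denser and richer in collagen than the surrounding matrix after preparation. Freezing, drying and SDS can alter mechanics and remove bound factors, so the scaffold will not reproduce living muscle exactly. To erase or reverse the expected pattern, however, processing would have to abolish the regional contrast. Cross-linked fibrillar collagen and much of the basement membrane withstand this treatment, making that unlikely. Dense regions could retain more detergent, but two hours of rinsing and an overnight soak should be ample for a 50 µm section. The preparation mainly limits extrapolation to living tissue.

Scars also begin with a different laminin pattern, so sparse or disordered staining could be mistaken for a cellular effect. The cell-free scaffolds address this by showing how each type of region looks after ten days without progenitors. Remodelling should be scored around cells against that regional baseline, with scars identified by collagen or architecture independently of the remodelling score.

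Under the stated supposition, scarred regions should contain rounder, less spread progenitors with little displacement or reorganization of nearby laminin, leaving the matrix similar to cell-free scars. Unscarred regions of the same mdx section should show better spreading and more laminin deformation and rearrangement, closer to the wild-type pattern although not necessarily equal to it. Because both regions share a section, medium and cell suspension, the paired difference within each mouse is a sound measure of the local matrix effect.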